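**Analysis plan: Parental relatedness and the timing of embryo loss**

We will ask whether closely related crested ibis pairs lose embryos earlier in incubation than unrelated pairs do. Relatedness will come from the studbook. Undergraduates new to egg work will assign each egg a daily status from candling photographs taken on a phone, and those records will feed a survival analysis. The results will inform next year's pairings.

The conventional approach dates death to the first image with a blood ring or no vessels. In ibis eggs this misdates losses, because vessels are visible around Days 13–20 and then regress in healthy embryos. Uncontrolled observation also indicates that embryos die without a distinct ring. Above all, the approach ignores the air-cell boundary, a strong indicator of viability in such photographs. Status will therefore be assigned as follows.

1. Both ends of each egg will be photographed daily in darkness, over a heat-free lamp, in under 3 minutes. Routine candling will cease after Day 25.

2. Scorers will receive the images for Days 6–24, with egg ages and reference pictures but without parentage.

3. They will first grade the air-cell boundary from the blunt end. A sharp boundary supports survival. Because it develops over Days 7–12, blurring will count toward death or infertility only after that period.

4. They will also record vessels and the shadow at the sharp end, where uniform darkness with a distinct outline supports survival. Vessels will help establish fertility, and their late disappearance will not itself define a death.

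5. No single score will establish a loss, since novices agree poorly and get roughly one call in five or six wrong. Suspect eggs will stay in incubation and be recandled for arrested growth, shifting shadows and fluid entering the air cell on tilting.

6. Eggs that never show development will be tabulated separately, because blurring does not distinguish infertility from death.

7. Death will be dated to an interval, as the boundary could lag behind a fresh death.

The survival model will include relatedness as the predictor and pair as a grouping factor. Each loss will be entered as the interval between the last evidence of continuing growth and the recandling that confirms death.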